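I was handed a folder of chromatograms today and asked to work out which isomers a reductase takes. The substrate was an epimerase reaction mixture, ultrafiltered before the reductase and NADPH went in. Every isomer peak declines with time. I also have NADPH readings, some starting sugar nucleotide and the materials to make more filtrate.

Isomers linked by an active epimerase fall together even when only one is consumed. Filtration may have left that link intact, so I can't count substrates from these declines.

What I need most is a reaction demonstrably free of epimerase activity. I'll make filtrate the same way, add fresh starting isomer and see whether it epimerises over a whole assay period. Watching the equilibrium mixture alone would tell me nothing. If it is active, I'll try another removal method and recheck both activity and sugar recovery. Adding epimerase back should then hasten any indirect losses.

I also need product identities, especially at early times. A single product would suggest one substrate, although I must consider overlapping peaks or loss of the distinguishing stereocentre. To assign products, I'll offer untreated starting isomer, then whichever others I can purify.

Finally, I'll compare sugar loss with product and NADPH use, running a reductase-free tube to measure decomposition. Unless I can exclude interconversion, my answer is "at least one isomer", with no ranking.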